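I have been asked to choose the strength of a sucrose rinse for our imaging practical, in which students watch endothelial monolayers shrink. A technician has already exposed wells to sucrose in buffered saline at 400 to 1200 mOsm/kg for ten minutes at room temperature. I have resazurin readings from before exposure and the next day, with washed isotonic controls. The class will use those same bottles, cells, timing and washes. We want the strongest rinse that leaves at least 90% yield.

A hasty report would call this the cells' shrinkage limit, although one solute cannot separate damage by water loss from its own effects. Sucrose can injure attached endothelial cells more than NaCl at the same nominal osmolality. Labs disagree on that, so anyone carrying a limit over to other solutions should check with matched sucrose and NaCl series and choose a value both support.

Am I carrying anything over? The students will use the very bottles that were tested, under the same conditions. Whatever harm comes from shrinkage, sugar or viscous washing is already in these readings. A salt curve could not change which bottle I pick, so the existing series is enough.

I will divide each well's next-day signal by its starting signal, then divide by the mean of that ratio in the isotonic controls. I will plot yield against rinse strength and take the strongest bottle that clears 90%, allowing for replicate scatter. The handout will describe it as a tolerated ten-minute sucrose rinse at room temperature.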